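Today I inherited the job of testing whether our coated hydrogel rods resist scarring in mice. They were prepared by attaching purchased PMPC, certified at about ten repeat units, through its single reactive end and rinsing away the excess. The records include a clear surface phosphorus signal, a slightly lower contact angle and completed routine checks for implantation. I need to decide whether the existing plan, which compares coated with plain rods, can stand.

Could this coating be too thick? That happens when PMPC grows from surface initiator with nothing to limit it. The layer can reach micrometres, become rough and draw more fibrosis than plain gel, however well it wets. Our chains were already about ten units long when they arrived, and attaching them by one end cannot lengthen them. Sacrificial initiator would have nothing to control. The phosphorus confirms attachment, and a small change in angle fits a thin coat. I will keep the plan and assess the capsules in both groups as usual.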